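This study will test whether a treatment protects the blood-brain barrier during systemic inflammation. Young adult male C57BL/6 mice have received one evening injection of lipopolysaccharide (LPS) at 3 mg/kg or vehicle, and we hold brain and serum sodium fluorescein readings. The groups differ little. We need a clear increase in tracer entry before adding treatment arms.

**Induction.** We will repeat a lower dose, because raising a single injection toward 5 mg/kg can begin killing mice just as leak appears. Mice on a 12-hour light/dark cycle will receive 2 mg/kg E. coli O55:B5 LPS intraperitoneally, one hour after lights-off under red light, on two consecutive days. Both doses will use one lot and day 1 weights. Controls will receive time-matched vehicle. We expect consistent leak with negligible mortality, and will monitor weight and humane endpoints.

**Measurement.** Twenty-four hours after the second dose, we will inject 100 µL of 100 mg/mL fluorescein subcutaneously. After 45 minutes, we will anesthetize, collect serum, perfuse and dissect.

**Analysis.** Groups will be compared on dilution-corrected uptake (µL/g), defined as fluorescein per gram of tissue divided by fluorescein per microliter of serum. Conclusions will cover small molecules only.

**Decision rule.** Evidence is limited and results differ between laboratories, so a small cohort must first confirm survival and separation from controls. Weak leak will prompt a review of lighting, timing and LPS handling before any dose increase.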